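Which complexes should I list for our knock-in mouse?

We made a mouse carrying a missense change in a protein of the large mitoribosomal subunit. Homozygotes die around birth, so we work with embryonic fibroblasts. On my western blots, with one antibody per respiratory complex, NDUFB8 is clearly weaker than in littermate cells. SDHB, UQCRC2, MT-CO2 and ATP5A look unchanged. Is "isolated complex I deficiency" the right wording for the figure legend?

**Best answer:** Not yet. When the mitoribosome is faulty, fibroblasts can keep a normal MT-CO2 band while losing other complex IV subunits and activity, even though mtDNA encodes that protein and the disease is lethal. Your mice may have a combined deficiency.

Probe a separate membrane for nuclear-encoded COX4, and assay cytochrome c oxidase against littermate cells. Reproducibly low COX4 means reduced abundance, and activity below the reference range means deficiency. Until then, write "complex IV undetermined." The evidence is sparse and comes from human cells, so let these measurements decide for your mice.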